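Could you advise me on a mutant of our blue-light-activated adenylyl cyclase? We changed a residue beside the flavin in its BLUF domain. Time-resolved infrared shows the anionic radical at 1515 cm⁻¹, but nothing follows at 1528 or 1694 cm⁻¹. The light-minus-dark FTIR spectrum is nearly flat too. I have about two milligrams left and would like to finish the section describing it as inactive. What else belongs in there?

Such spectra can come from a dead enzyme or a working one. A yield too low to see per flash can accumulate under steady light, and protein already active in darkness cancels out of difference FTIR. Their agreement therefore cannot confirm inactivity, and efficiency might even approach wild type. How often that happens is unknown, so test yours.

First look for a flavin red shift under sustained blue light, where even a few nanometers is encouraging. Whatever you see, measure rates across ATP concentrations in darkness and continuous light. Compare absolute dark rates, kcat, KM and kcat/KM with wild type before writing that section.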